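To time a treatment in a worm's gonad, biologists turn distance into hours. Nuclei advance in rows, supposedly one row per hour. But that average includes the brisk early stretch, so for the slower nuclei further along it gives too short a journey. A rate carries with it the circumstances in which it was measured.

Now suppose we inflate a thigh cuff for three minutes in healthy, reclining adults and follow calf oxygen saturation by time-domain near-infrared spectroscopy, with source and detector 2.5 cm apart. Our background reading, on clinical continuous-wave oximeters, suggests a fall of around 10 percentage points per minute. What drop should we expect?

Here too, a rate is leaving home, and it will make the new case look like the old. The continuous-wave oximeter is our early stretch of gonad, and the time-domain instrument is the stretch we haven't timed. The link is only logical: these devices may differ because they sample different tissue and treat scattering differently. If ours reads more slowly, we shall predict 30 points and blame a perfectly good cuff.

Desaturation rates depend strongly on the instrument, and sensing deeper doesn't guarantee a faster fall. On resting forearm, limited evidence puts time-domain near 4 points per minute, where a continuous-wave oximeter can show 11. For calf, then, suspect a drop well short of 30, and check. Pilot a few volunteers on your own instrument, record fat thickness, and confirm that the foot pulse disappears. Fit the first minute's slope and triple it for a provisional forecast.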